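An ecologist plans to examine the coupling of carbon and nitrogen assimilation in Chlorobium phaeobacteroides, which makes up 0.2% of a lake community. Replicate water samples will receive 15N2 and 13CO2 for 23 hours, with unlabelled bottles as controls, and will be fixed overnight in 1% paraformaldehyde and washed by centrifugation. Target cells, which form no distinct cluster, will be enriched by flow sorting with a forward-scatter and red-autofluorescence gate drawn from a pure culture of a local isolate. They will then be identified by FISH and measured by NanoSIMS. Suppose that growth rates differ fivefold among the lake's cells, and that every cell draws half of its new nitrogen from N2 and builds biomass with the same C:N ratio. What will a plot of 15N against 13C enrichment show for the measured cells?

Both labels first mix with unlabelled pools in the bottle. Some gas can remain undissolved or enter a headspace, and 13CO2 is diluted by the lake's inorganic carbon, but all cells in a mixed bottle see the same resulting enrichments. If a fraction f of a cell's final biomass is new, its excess 13C is f times the excess in the inorganic carbon, and its excess 15N is half of f times the excess in dissolved N2. With a shared C:N ratio, f is the same for both elements and cancels from their ratio.

Fixation, washing and FISH then remove some soluble, recently labelled material and add unlabelled atoms, especially carbon. This lowers the enrichments and can shift the slope. To erase the relationship, however, those effects would have to vary between cells about as much as the fivefold growth differences, which is unlikely under a common treatment.

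Sorting leaves more behind. Wild cells may be smaller or differently pigmented than the culture, so the gate could exclude many of them, and FISH can reject contaminants but cannot recover missed targets. That would distort the relationship if the excluded cells coupled carbon and nitrogen differently, but here every cell follows the same rule. Selection therefore removes points from the line without moving it. The correlation would disappear only if the gate admitted nearly a single growth rate, and scatter and pigment are unlikely to track growth that tightly.

The plot should show a positive, approximately straight line, passing through the origin once natural abundance is subtracted, with faster growers farther out. Its slope should be about half the excess 15N in dissolved N2 divided by the excess 13C in inorganic carbon, subject to preparation losses. The measured range may be less than fivefold, because the gate may trim it and enrichment levels off with substantial growth, so that range describes only the sorted cells.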